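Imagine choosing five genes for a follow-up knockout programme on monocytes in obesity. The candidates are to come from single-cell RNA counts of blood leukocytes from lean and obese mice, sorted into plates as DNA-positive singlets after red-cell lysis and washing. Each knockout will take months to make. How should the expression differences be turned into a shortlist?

A well yields L leukocyte counts plus G haemoglobin counts, which may persist in a large minority of wells despite cleanup. Normalising by L + G multiplies leukocyte expression by 1 − f, where f = G/(L + G). Unequal f between groups can therefore mimic regulation. So calculate f and a score, the mean log(counts per million + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. If f is seldom appreciable, rank genes normally. Otherwise, keep the wells, rank with and without the score as a covariate, whose benefit is unproven, and shortlist consistent genes that globin-free monocytes also support.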